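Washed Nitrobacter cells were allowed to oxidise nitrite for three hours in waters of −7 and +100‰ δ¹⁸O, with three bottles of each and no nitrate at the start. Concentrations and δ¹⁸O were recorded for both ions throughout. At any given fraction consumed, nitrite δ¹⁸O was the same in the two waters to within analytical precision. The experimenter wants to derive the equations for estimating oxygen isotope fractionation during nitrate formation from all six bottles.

Begin by asking how water oxygen can reach nitrate. One atom in three enters directly during oxidation. The other two come from nitrite, and carry the label only if nitrite has exchanged oxygen with water.

Where that exchange is fast, imperfections in its description can make fitted isotope effects depend on the label, and graded waters must be fitted separately before pooling. Here, waters 107‰ apart left the nitrite indistinguishable in live bottles. Replacing just 1% of its oxygen would have opened a gap of about 1‰. Exchange is negligible, and the ordinary joint fit is appropriate.

1. Calculate f, the nitrite concentration divided by its starting value, for every sample. Confirm that nitrate gained matches nitrite lost.

2. With oxidation as the only process acting on nitrite, dδnitrite ≈ −εoxidation d(ln f), taking a normal effect as positive. Integration from the initial value δ₀ gives

δnitrite ≈ δ₀ − εoxidation ln f.

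3. Weight the two oxygen sources by their atom counts. If εwater is the effect on incorporating water oxygen, nitrate forming at any instant has

δnew ≈ ⅔(δnitrite − εoxidation) + ⅓(δwater − εwater).

This equals ⅔δnitrite + ⅓δwater − E, where E = ⅔εoxidation + ⅓εwater.

4. A sample contains all the nitrate made so far, so average the nitrite value over the amount consumed:

δmean = δ₀ + εoxidation[1 + f ln f/(1 − f)].

The measured product is then

δnitrate ≈ ⅔δmean + ⅓δwater − E.

5. Fit the equations in steps 2 and 4 to all six bottles together. Use each bottle's measured water value, share εoxidation and E, weight by measurement error, and allow either sign.

6. Recover εwater = 3E − 2εoxidation, propagating both uncertainties and their covariance. Inspect the residuals as usual, and report the shared estimates with their intervals.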